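A cancer biologist would naturally assume that soft agar containing full serum gives every culture an equal chance to form colonies. Yet one cell line almost stops forming them if it has spent the preceding days in low serum. The reason is unknown, and restoring serum in the test does not undo it.

An immunologist might similarly trust washing to end cytokine stimulation. However, washed human natural killer cells can still make susceptible mice lose weight, probably because activation persists. Resting the cells for two to four days beforehand can avoid this. In each case, a state outlives the medium that produced it.

Try the following exercise.

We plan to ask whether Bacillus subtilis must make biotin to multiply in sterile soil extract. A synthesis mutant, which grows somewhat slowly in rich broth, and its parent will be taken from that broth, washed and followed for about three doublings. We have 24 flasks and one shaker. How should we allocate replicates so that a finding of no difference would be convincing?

The solution starts with the abrupt move from one medium into a short trial in another. Like the serum and cytokine treatments, the broth may go on influencing cells after removal. Here the suspected route is retained biotin, which is used catalytically. Eight times the minimum content would fund the entire trial, so twelve flasks per strain could give a precise but false verdict of dispensability. This possibility is extrapolated from another organism and cofactor, and needs testing.

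A mutant can look deficient in broth and still bring enough cofactor to grow normally elsewhere. First establish a biotin level in defined medium that limits yield without killing cells. Then cross two strains, two precultures (limiting and ample biotin) and two extracts (with and without added biotin). Give these eight conditions three independent cultures each, and extend sampling. No difference becomes convincing when the depleted mutant, without add-back, matches its parent over many generations.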